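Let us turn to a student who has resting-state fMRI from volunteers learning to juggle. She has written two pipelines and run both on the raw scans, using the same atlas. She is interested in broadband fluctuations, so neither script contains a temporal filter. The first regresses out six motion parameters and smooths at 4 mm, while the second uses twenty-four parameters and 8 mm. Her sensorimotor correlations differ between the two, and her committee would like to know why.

Should she just work through those two differences? Consider when that would mislead her. If she had downloaded finished series, she would know their history only from labels, and a labelled step may never have run. The NIAK files marked as filtered in ABIDE, for instance, duplicate the unfiltered ones, although the other three pipelines are band-passed. Comparing such files mixes a filter effect into the pipeline effect.

With a download, you would therefore take each subject's maximum absolute difference between the two variants, where zero means the option did nothing. You would plot spectra at the correct repetition time and look for strong attenuation above the upper cutoff. Then you would filter everything alike and see how much of the gap survived.

But look at what our student did. She began with raw scans and wrote both scripts, and neither one filters. There is no filtering mismatch to find, and the ordinary comparison is the right one.

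First, she converts every correlation using z = arctanh(r), averages over the sensorimotor edges, and subtracts one pipeline's value from the other's for each volunteer. That is her starting gap.

Second, she subtracts mean between-network correlation from mean within-network correlation in each pipeline. If this contrast is near zero, she checks region order and atlas alignment before interpreting anything.

Third, she reruns the first pipeline with twenty-four motion parameters, leaving the smoothing at 4 mm, and recomputes the gap.

Fourth, she goes back to six parameters, raises the smoothing to 8 mm, and recomputes it again. Changing one thing at a time is what lets her assign each shift to a cause.

Finally, she reports how far each change moved the gap, with its uncertainty across volunteers. The two shifts need not add up to the whole, because processing steps can interact.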